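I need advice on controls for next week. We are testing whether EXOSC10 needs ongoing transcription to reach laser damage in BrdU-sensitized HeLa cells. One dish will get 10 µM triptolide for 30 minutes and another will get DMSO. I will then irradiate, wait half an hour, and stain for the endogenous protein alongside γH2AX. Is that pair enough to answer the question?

With DMSO alone, EXOSC10 stays packed in nucleoli, leaving control stripes too faint for a useful comparison. Add 40 nM actinomycin D to both dishes an hour before irradiation, then triptolide or DMSO for the final 30 minutes. The low dose releases EXOSC10 by preferentially inhibiting RNA polymerase I. Micromolar doses also block polymerase II and would impair recruitment in your control.

Confirm similar release in both groups, and use ethynyl uridine to verify that control nucleoplasm still transcribes. Also check drug-only γH2AX and irradiate a dish given neither drug.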